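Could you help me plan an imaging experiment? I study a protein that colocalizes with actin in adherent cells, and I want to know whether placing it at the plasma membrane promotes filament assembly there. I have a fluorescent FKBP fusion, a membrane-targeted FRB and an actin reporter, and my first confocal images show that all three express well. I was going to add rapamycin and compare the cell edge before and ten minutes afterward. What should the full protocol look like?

First make sure your protein can reach the membrane. If actin retains it, rapamycin may barely move it, and an unchanged edge would tell you nothing about its activity. Extending treatment to about a day is toxic. The remedy is to dismantle actin briefly, capture the released protein and let the filaments return.

1. Express your three constructs with free FKBP in another color.
2. Run a pilot with rapamycin only. If both FKBP proteins relocate, you can skip depolymerization. If neither does, check the drug and anchor. If only free FKBP does, continue below. Photobleaching cannot replace this pilot, because a retained protein can look mostly mobile.
3. Record a baseline in fresh cells, then apply 1 µM rapamycin plus 500 nM latrunculin A.
4. Image at least once a minute for about 15–20 minutes. Move on when micron-sized actin nodes have formed and your fusion is at the membrane. The nodes may last only around five minutes, so follow the cells closely.
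5. Wash three times within about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin, and keep the cells in it.
6. Restart acquisition immediately. Actin begins returning within two to three minutes, and you should follow it for tens of minutes.
7. Repeat the pulse and washes with rapamycin omitted throughout.
8. For both the fusion and actin, divide mean intensity in the outer 1 µm of the cell by mean cytoplasmic intensity. Plot each region separately too, since a dimmer cytoplasm alone raises the ratio.

A positive result is a gain of edge actin and a loss of central actin, while controls rebuild their internal network. Expect to retune doses and timing, which rest on limited work with one overexpressed formin. Latrunculin is unlikely to help if something other than actin holds your protein. Finally, this measures recovery from depolymerization, and showing that your protein polymerizes actin itself needs further tests, such as recruiting an assembly-defective mutant.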